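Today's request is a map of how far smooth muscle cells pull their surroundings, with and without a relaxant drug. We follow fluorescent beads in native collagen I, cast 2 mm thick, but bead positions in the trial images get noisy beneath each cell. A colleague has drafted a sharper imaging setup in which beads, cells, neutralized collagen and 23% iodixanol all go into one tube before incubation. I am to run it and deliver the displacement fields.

Beads report pulling only when fibrils hold them, and that tube probably won't form any. Iodixanol can block collagen gelation at just 3%, although the block lifts when it is removed. At 23%, I would be mapping beads drifting in liquid.

So I'll cast everything without iodixanol and let it solidify at 37°C for 30–60 minutes. Afterward I'll add isotonic medium with 23% iodixanol, for an index near 1.372, and refresh it two or three times. At this thickness I should allow around four hours. Both the drug and vehicle baths must carry the same iodixanol concentration.

Soaking is a reasoned workaround whose effect on existing fibrils is unmeasured, and any softening would alter my displacements. I'll therefore compare untreated, soaked and premixed cell-free samples on the rheometer, taking the soaked reading after equilibration. Cloudiness won't tell me much once the index is matched. The drug comparison can begin when soaked gels last a full session and the cells remain alive and spread.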